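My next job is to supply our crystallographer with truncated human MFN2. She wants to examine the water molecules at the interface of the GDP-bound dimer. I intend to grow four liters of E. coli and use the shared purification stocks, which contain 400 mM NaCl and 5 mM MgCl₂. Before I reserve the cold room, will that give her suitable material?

This protein releases GDP slowly, and its dimers survive GTP hydrolysis. With our shared stocks, I can expect it to reach the last column carrying the host's nucleotide and mostly paired up. Crystals grown from such material contain GDP without anyone supplying it.

Is that a problem for this request? It would be if she wanted an unoccupied pocket, or a monomer whose response to GTP she could follow. Then I would make up 1 M NaCl buffers for lysis and Ni-NTA and an 800 mM NaCl buffer for overnight dialysis, and the protein would see no added magnesium before gel filtration.

But her question concerns the interface with GDP bound. High salt without magnesium would leave me with empty monomers, and I would have to rebuild the complex I had just taken apart. GDP alone would not even pair them up again in solution.

So I have no special buffers to make. I will use the shared stocks, keep magnesium in throughout, and hand her the pooled dimer fractions for screening.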